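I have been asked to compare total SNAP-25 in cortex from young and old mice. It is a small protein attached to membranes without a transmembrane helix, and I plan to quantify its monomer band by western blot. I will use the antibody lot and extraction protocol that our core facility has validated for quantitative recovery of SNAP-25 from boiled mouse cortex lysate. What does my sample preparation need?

A small membrane-associated protein makes me think about the heat block. Boiling wipes out the native Helicobacter pylori ComFC signal with at least one antibody, even though that protein is globular and purifies without detergent. With an unfamiliar pairing of target and antibody, I would therefore put boiled and unboiled aliquots on my first gel.

Here, though, quantitative recovery is already validated in boiled lysate, with this antibody lot, this tissue and this protocol. That answers the question the extra lanes would ask.

I also have a positive reason to heat. Some SNAP-25 sits in SNARE complexes that resist SDS alone. If I left them intact, the monomer band would miss part of the total, and an age difference in complex assembly could look like a difference in abundance.

I will boil every sample in SDS buffer as the facility specifies, load equal amounts of protein, and quantify the monomer within the linear range, normalised to a total-protein stain.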